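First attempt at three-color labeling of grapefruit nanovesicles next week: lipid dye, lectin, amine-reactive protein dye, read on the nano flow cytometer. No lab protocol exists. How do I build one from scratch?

Get each stain working alone, then combine them sequentially.

1. Check your lasers and filters, since many nano flow cytometers have only two fluorescence channels. If yours does, run pairs.
2. Purify the vesicles by size exclusion into filtered HEPES saline, because free protein and pectin interfere. Avoid Tris, which consumes amine-reactive dye. Start near 10¹⁰ particles per mL.
3. Titrate each label, trying 5 to 50 µM NHS ester dye, 20 to 200 nM MemGlow and 1 to 20 µg/mL concanavalin A. That lectin suits plant glycans but needs about 0.1 to 1 mM calcium and manganese. Choose the lowest concentrations giving plateau labeling.
4. Apply the protein dye first, for an hour at pH 8.3. Quench with Tris and repeat the size exclusion so it cannot label the lectin.
5. Add lipid dye for 15 minutes, then lectin for 30, at room temperature in the dark.
6. Dilute to the instrument's recommended event rate, cleaning up again if background is high.
7. Run unstained, single-stained, minus-one, vesicle-free and detergent controls, plus lectin blocked with 200 mM methyl mannoside. Check coincidence by serial dilution.

Each label should give similar percentages alone and combined. If one drops, reduce its partners. If counts fall and sizes rise, reduce the lectin. Spend day one on single stains, using one batch of vesicles throughout.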